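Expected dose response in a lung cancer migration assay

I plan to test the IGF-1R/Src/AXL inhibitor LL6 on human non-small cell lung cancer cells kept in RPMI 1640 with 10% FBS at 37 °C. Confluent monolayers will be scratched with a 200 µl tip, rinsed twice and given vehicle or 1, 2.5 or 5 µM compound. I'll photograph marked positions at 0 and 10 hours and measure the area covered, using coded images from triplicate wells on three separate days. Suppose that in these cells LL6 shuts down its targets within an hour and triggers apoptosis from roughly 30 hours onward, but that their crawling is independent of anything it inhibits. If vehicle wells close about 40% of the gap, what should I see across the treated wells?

The important detail is the timing: your last photograph is at 10 hours, while apoptosis begins at roughly 30. A compound that kills cells can appear to inhibit migration, because dying cells stop crawling, detach and leave the gap open. For that to happen here, death would have to start about three times sooner than you have specified. With some 20 hours to spare, the treated monolayers should still be intact and motile when you finish.

Reduced proliferation is also unlikely to separate the groups appreciably. These cells typically take about a day or more to double, so even in 10% serum, closure over 10 hours comes mainly from cells at the edge spreading and crawling. LL6 will have shut down its targets for at least nine of those hours, but on your premise, crawling does not need them.

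You should therefore see about 40% closure at 1, 2.5 and 5 µM, the same as with vehicle. Individual wells will scatter with scratch width and starting confluence, and the baseline may shift between days, but there should be no consistent trend with dose. Average the triplicates within each day and compare each dose with that day's vehicle, treating the three days as your independent replicates. The dose response will be essentially flat, even though the compound is active and the same cells would begin dying the next day if left in it.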